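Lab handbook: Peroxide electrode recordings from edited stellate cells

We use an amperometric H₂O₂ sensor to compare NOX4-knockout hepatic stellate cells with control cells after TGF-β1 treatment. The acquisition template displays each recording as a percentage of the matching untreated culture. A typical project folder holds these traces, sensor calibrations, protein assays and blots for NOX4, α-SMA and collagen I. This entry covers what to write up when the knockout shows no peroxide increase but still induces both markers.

Percentage traces conceal differences in resting output. A knockout can lose its TGF-β-induced rise while making more basal H₂O₂ than controls, sustained by NOX1. Complete these steps before interpreting the markers.

1. Record both genotypes after 24 hours with vehicle or 2 ng/mL TGF-β1. Convert current to H₂O₂ produced using the calibration, and calculate rate = H₂O₂ / (mg protein × hours of recording), so that cultures are comparable.
2. Plot all four rates on one axis. This step matters most, because low, flat output means depletion worked, whereas high, flat output suggests another source.
3. Profile the other NOX and DUOX isoforms, CYBA (p22phox), NOXO1, NOXA1, RAC1 and the NOX2 partners, and blot any changes. Retain every detectable isoform as a candidate, since NOX1 expression can stay flat while the shared subunit p22phox rises.
4. Give the knockout diphenyleneiodonium, starting near 2.5 µM. Read peroxide at 24 hours and markers at 48 hours, because losing both points to another oxidase. Check viability, as other flavoproteins are also inhibited.
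5. Silence the candidate in the knockout with siRNA, and require both peroxide and marker induction to fall. Work transiently, since stable NOX4/NOX1 double knockouts may be unobtainable.
6. Run single and combined knockdowns in unedited cells and a second line. If only the combination blocks induction, the redundancy is not just an adaptation to editing.

Report redundancy when these tests agree. Until then, write that NOX4 loss was insufficient to block activation. Consider oxidase independence only if induction survives demonstrably suppressed output.

Evidence for the raised baseline is narrow and results differ between labs, so verify it in each line. That p22phox drives the extra activity is a hypothesis, which you can test by lowering it to control levels.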